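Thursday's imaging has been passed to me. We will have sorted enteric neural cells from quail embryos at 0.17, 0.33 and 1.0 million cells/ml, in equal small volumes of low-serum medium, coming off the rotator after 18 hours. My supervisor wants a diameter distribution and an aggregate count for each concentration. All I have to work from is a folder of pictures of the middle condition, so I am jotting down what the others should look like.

Ordinarily I would assume a self-limited size and scale counts with input, but that overlooks how diameter falls beyond about 0.5 million cells/ml. My lower two conditions should match in size, while the highest should contain many smaller aggregates. Number varies inversely with diameter cubed: supposing a 20% decrease and equal incorporation, triple the cells gives 3/0.8³, or roughly sixfold. Evidence is limited, so I will pilot both extremes, choosing magnification on the densest, starting at 20×, and enough fields for 50 aggregates on the sparsest.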